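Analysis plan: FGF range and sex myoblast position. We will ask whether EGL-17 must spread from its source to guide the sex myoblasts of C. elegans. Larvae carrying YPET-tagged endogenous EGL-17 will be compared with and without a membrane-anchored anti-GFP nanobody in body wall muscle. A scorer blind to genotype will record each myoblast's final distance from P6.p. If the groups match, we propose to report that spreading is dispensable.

The proposed inference is withdrawn. In body wall muscle, this nanobody, Morphotrap, does not visibly capture YPET-tagged EGL-17, and migration stays normal although dispersal is required. Two other comparisons will replace it.

To reduce dispersal, we will combine single-copy Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, a receptor sink, with endogenous egl-17::mNeonGreen and a myoblast marker. Well-fed animals raised at 20°C will be imaged by spinning disk after migration normally ends. Outcomes are ligand accumulation on muscle, myoblast ligand content against no-sink controls of matching stage and position, and centring of both myoblasts over the uterine cells and P6.p. Depletion is partial, so we expect about half to be mispositioned. Correctly placed cells also contain less ligand and will not be classed as normally exposed.

To block dispersal, we will use egl-17::mNG::nlg-1TM, which disrupts migration in essentially all myoblasts. As an activity control, we will express this tethered form in muscles touching the myoblasts of otherwise wild-type animals, where it disrupts migration as free ligand does.

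The primary test will be tethered versus free endogenous ligand, with the sink as supporting evidence.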